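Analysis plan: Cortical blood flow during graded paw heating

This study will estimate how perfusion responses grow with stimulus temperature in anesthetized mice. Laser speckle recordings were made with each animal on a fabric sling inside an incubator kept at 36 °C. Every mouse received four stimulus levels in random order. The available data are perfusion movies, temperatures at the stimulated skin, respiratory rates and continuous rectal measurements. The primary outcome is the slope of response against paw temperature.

We considered whether thermal support could have added a competing stimulus. This occurs when a mouse in cooler air depends on a heated surface for its warmth, because the contact skin may have to reach noxious temperatures to keep the core normal. In this study, the incubator was close to body temperature and the sling contained no heater. There was no concentrated flow of heat into the skin. Rectal temperature will therefore serve as the routine check on warming, and prestimulus periods will be treated as unstimulated baseline.

For each trial, we will express mean perfusion in the contralateral somatosensory cortex during stimulation as a percentage change from the preceding 20 seconds. Trials will be excluded for movement, unstable breathing or a rectal reading outside 36–37.5 °C, with exclusions made blind to stimulus level. A mixed model will relate the response to measured paw temperature, with trial order as a covariate and a random intercept and slope for each mouse. We will inspect residuals for curvature and report the overall slope with its 95% confidence interval.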